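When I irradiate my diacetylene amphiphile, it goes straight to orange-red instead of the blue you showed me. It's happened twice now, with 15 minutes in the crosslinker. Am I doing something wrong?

Most likely you're just overexposing it. Fifteen minutes in a crosslinker is a large dose, and many diacetylenes turn blue within seconds to a minute, then go red as continued UV and heat disorder the side chains. The red samples are unlikely to recover, so start with fresh material.

Run a time course on one aliquot at 254 nm, looking at it after a total of 5, 15, 30, 60, 120 and 300 seconds. Keep it on a cold block with the lid off, since most plastic and glass block that wavelength. If you can, take spectra too: blue absorbs near 640 nm and red near 540 nm. Use the exposure just before the 640 nm peak stops growing or the red band starts to take over. If blue flashes past too quickly, move the sample farther from the bulbs.

If it's red even at the shortest exposure, the molecules probably weren't well packed beforehand. The usual reason is irradiating too soon after heating or sonicating. Disperse the amphiphile above its melting transition, let it cool, and leave it overnight at 4 °C in the dark before irradiating it cold.

If that doesn't help, check the solution. High pH pushes carboxylic acid headgroups apart and favors red, and leftover ethanol, chloroform or DMSO can do the same. Dry off any solvent thoroughly and match the pH and buffer of the blue sample you saw. Look at your stock as well, because pink or red material has already partly polymerized. Dissolve it in a good solvent and remove the insoluble polymer with a 0.2 µm PTFE filter before assembling it.

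Should it still go red, irradiate yours beside an aliquot from a batch known to turn blue, which will separate a preparation problem from a lamp problem. Once it works, record the dose in mJ/cm² if the crosslinker has an energy mode, since the bulbs weaken with age, and store the blue samples cold in foil.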